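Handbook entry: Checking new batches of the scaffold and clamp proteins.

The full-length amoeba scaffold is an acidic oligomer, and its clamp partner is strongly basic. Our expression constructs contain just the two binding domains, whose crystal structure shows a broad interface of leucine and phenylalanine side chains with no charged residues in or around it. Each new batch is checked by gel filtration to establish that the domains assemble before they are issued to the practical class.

The interface is hydrophobic, whatever the charges on the parent proteins. Dropping to about 5 mM NaCl helps when salt screens a weak attraction between charged patches, and these domains do not bind that way.

1. Equilibrate in the standard HEPES buffer with 150 mM NaCl, because this limits ionic adsorption without disrupting hydrophobic packing.
2. Mix the domains, incubate them and spin before loading, so that aggregates stay off the column.
3. Compare the mixture with each domain alone, because an earlier peak containing both on SDS-PAGE indicates assembly.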